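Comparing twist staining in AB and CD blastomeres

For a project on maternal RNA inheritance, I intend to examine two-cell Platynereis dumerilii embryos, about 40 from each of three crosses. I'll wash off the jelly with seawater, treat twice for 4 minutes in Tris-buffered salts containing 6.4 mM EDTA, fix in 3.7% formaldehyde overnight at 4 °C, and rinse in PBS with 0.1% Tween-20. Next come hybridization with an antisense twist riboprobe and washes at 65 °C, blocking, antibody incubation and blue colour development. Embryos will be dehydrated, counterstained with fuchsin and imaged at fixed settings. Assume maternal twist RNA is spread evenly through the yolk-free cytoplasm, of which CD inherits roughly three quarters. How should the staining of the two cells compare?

Both cells should stain blue, at about the same intensity within their yolk-free cytoplasm. CD should have the larger stained region and roughly three times as much total signal as AB.

An evenly distributed RNA has the same concentration in that cytoplasm on both sides of the cleavage plane, so each cell's share follows the volume it inherits, about three quarters for CD and one quarter for AB. Yolk and lipid droplets should remain largely free of blue. CD may look somewhat darker in a whole mount because light passes through more stained cytoplasm, and enzymatic colour development will give only an approximate ratio.

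The egg envelope could keep probe and antibody out of such early embryos, but the two brief EDTA washes before fixation serve to permeabilise it. It also surrounds both cells, so access should not favour either one.

A larger blue domain in CD is therefore what unequal cleavage alone predicts in all three crosses, with no selective sorting of twist RNA required.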